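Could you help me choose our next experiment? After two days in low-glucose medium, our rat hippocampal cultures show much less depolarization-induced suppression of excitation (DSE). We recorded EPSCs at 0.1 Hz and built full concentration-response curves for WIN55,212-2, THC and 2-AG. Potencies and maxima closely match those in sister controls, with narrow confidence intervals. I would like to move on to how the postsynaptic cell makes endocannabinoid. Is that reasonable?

The usual move is to clear CB1 when an agonist curve is unchanged, and it can fail when the only agonist is a highly efficacious one such as WIN. Such a drug can conceal impairment, probably because it needs few receptors. Your curves, however, include THC, a partial agonist that should expose a loss, and 2-AG, the messenger of DSE itself. Both were normal at a suitably slow stimulation rate, so go ahead and study supply.

1. Measure the postsynaptic calcium rise during your DSE-inducing depolarization in both groups.
2. Vary the duration of depolarization to see whether a stronger trigger restores suppression.
3. Compare stimulated 2-AG levels and diacylglycerol lipase activity.

A smaller calcium signal would suggest a weak trigger, while normal calcium with less 2-AG would point toward synthesis. Report CB1 responsiveness as preserved at these excitatory synapses.

Labs differ on how well agonist comparisons locate such defects, so use these direct measurements to check the inference. You don't need more receptor pharmacology first.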